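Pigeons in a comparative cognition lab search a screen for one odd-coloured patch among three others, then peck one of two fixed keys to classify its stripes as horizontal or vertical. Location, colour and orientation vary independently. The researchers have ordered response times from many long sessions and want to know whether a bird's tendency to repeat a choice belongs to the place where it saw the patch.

Each peck follows a string of earlier choices, any of which may leave a trace. Let R_k be +0.5 when the current choice matches that k trials earlier, and −0.5 otherwise.

Suppose a fraction λ of each trace survives each further trial. Its weight is then λ^(k−1). Suppose also that its influence is scaled by g(d_k), where d_k separates the old and current targets. Adding traces over about eight lags gives

H = Σ R_k × λ^(k−1) × g(d_k).

A place-bound trace implies g = 1 at zero distance and 0 elsewhere. A place-free trace implies g = 1 throughout. Between them lies g = exp(−d/σ). Regress each bird's times on each version of H, plus colour and location history, estimate parameters by maximum likelihood, and compare AIC.

This derivation assumes that spatial reach never changes with age. Yet priming may look place-bound one trial back and surface elsewhere later, which consecutive pairs cannot reveal. So also estimate different-location benefits at every lag jointly and overlay the predictions. Delayed transfer has only slender support in humans and needs testing in these birds.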